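Anyone timing the cell cycle might assume that a published reporter set leaves the clock alone. However, one component of FUCCI-4, a fluorescent histone, can slow human U2OS cells when stably expressed, possibly because surplus histone interferes with chromosome packing.

Someone measuring cell shape might place equal faith in SiR-actin. This live stain can produce membrane bulges and actin lumps, probably by stabilising filaments. The chemistry differs, but each label alters the property that it was chosen to reveal.

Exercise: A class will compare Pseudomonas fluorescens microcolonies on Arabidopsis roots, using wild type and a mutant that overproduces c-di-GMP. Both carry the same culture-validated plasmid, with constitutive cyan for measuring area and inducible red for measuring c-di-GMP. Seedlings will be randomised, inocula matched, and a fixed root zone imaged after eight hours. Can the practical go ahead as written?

Solution: The plan contains no view of its subject without the probe, so any change caused by the probe would be accepted as normal. The sensor is made internally like the histone, and microcolony form is exposed to distortion like cell shape. Sharing a plasmid is no protection, because the mutant should express more red protein.

Experience with squid symbionts supplies the likely direction. A sensor can make a high-c-di-GMP strain's aggregates small and diffuse, probably through overexpression. Whether this happens on roots needs checking, or students might conclude that c-di-GMP hinders aggregation.

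Add separate seedlings inoculated with versions carrying only constitutive GFP, under identical conditions, and use them for every area and count. Compare each sensor strain with its partner for size, number and compactness. Test the mutant first, since agreement in wild type cannot clear it, and interpret red-to-cyan ratios only in strains that match.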